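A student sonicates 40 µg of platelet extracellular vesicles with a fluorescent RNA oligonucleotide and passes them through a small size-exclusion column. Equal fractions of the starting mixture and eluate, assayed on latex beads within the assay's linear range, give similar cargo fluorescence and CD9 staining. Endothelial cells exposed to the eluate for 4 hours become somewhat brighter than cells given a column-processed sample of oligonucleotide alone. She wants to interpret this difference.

Question 1. When can removing free oligonucleotide make an uptake result misleading, and has that happened here?

Answer. It misleads when the cleanup also discards the carrier. Ultracentrifuging a few tens of micrograms can erase nearly the whole signal, which is why untested cleanups are best omitted. She used a column, and both cargo and vesicle marker came through it. Her recovery is verified, so she can use the purified sample as usual.

Question 2. How should she calculate the result?

Answer. She should subtract the fluorescence of cells given the column-processed blank from that of cells given the vesicle eluate. The blank accounts for free oligonucleotide that slipped through. She should also report the percentage of positive cells, using untreated cells to set the gate, and repeat the experiment with independent preparations.

Question 3. What does a small, reproducible difference mean?

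Answer. It means that these vesicles bring a modest amount of cargo to the cells at this dose. She can next vary the dose. The measurement does not distinguish cytosolic cargo from surface-bound or endosomal cargo.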